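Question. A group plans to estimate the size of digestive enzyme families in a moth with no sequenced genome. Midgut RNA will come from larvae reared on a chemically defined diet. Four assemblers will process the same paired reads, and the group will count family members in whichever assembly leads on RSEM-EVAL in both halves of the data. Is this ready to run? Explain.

Model answer. Contamination by food-plant transcripts is the obvious fear, but these larvae eat no plant tissue.

The weakness is that the validation splits the data and never varies the criterion. Both halves inherit the same idea of what is good, so their agreement makes the selection seem safer than it is. In brain imaging, likewise, the network layer that best matches an auditory region can replicate across listeners and still change when another comparison metric is used.

The halves are the listeners here, and RSEM-EVAL is the metric. Given its particular tendencies, the likely error is an overcount, with redundant contigs reported as an expanded enzyme family.

RSEM-EVAL largely tracks completeness. It charges for size, yet heavily duplicated or misassembled candidates can still score well. TransRate favours correctness and low duplication and can rank assemblers almost oppositely, but it accepts fragments, which also distort counts. Picking either alone goes far towards picking the winner. The scores sometimes agree and labs' findings differ, so the group must check its own candidates.

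The plan needs both scores, computed with identical reads and one minimum length, such as 200 bases. It should measure full-length recovery from proteins spanned by single contigs, and redundancy from duplicated BUSCO genes and uncovered bases. As false transcripts are costly here, the group should give TransRate more weight among adequately complete assemblies, and report both rankings.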